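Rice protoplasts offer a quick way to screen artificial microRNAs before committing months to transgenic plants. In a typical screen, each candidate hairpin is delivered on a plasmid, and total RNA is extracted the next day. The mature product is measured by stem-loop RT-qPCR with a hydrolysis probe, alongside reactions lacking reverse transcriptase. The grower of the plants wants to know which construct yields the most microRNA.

Digest the RNA with DNase I before ranking constructs. Plasmid survives extraction, and the assay can detect its precursor sequence despite the probe. Most of that signal needs reverse transcriptase, so blank no-RT wells cannot exclude it.

Incubate 5 µg RNA with 4 units of RNase-free enzyme in 20 µL of buffer for one hour at 37°C, add EDTA to 5 mM, and heat for 10 minutes at 75°C. Evidence covers few assays, so also reverse transcribe a mock-digested aliquot. Fold inflation is about 2^(ΔCt digested − ΔCt mock), where ΔCt is target minus reference.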